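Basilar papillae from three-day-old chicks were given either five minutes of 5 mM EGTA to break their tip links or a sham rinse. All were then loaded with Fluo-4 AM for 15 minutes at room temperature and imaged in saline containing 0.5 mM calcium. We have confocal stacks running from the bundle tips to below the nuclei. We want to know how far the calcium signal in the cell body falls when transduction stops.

Begin with where the light comes from. An AM ester crosses membranes, so it can enter organelles as well as cytosol. The zone under the cuticular plate is crowded with mitochondria and vesicles, and its bright puncta persist when transduction stops, even after brief, cool loading.

A box in a control cell therefore collects a cytosolic signal C and an apparently trapped signal T. Treatment multiplies only C by the ratio we want, r, giving

measured ratio = (T + rC)/(T + C).

Writing f = T/(T + C), this becomes f + (1 − f)r. The measured decrease is thus (1 − f) times the true one. If half the light is trapped, a true 0.5 appears as 0.75. As f approaches one, the effect vanishes, however many cells are averaged.

Since f is unknown, make it small by measuring the lower half of the cell. That cytoplasm still responds, probably because closing transduction channels hyperpolarizes the cell and shuts basolateral calcium channels.

1. Confirm that the somata are unsaturated, and reslice each stack along the cell's long axis.
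2. Plot intensity from bundle to base in several cells of each group to find where the puncta end.
3. Draw a box from halfway down the soma to just inside the basal pole. If puncta reach it, lower the top edge by one rule for both groups. Score bundles separately.
4. Reject very bright, extruding cells and those with splayed bundles. Dimness alone is no reason to reject a cell, since treatment causes it too.
5. Take integrated density for equal boxes, or mean intensity for unequal ones, and divide by the matched sham mean.

Expect roughly half of control fluorescence, which is not a calibrated concentration ratio. Trapping is inferred from the puncta's appearance and failure to respond, so verify both in your own profiles.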